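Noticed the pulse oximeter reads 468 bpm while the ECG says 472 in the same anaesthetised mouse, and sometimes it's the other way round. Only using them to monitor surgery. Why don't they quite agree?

Nothing is wrong. A gap of 4 bpm at that rate is under 1%, and because it goes in both directions, there is no sign that either instrument is consistently miscounting. That is very good agreement for surgical monitoring.

They differ for a few ordinary reasons:

- Each device averages over its own time window and refreshes at a different moment. Since heart rate drifts continually, the two displays describe slightly different sets of beats.
- The ECG times a sharp electrical spike, while the oximeter times a rounded pulse wave whose shape and arrival shift a little with breathing and vascular tone.
- Tiny timing differences look bigger in a mouse. Your two readings correspond to beat intervals of 128.2 and 127.1 ms, only about a millisecond apart.

Use the ECG for the heart rate in your anaesthetic record and the oximeter for saturation and confirmation that a pulse is reaching the periphery. Trends matter more than either exact number, alongside breathing, toe pinch and body temperature.

It only deserves attention if a gap of roughly 5 to 10% or more persists, or one reading suddenly halves or doubles. In that case, check the mouse and then both waveforms. A weak oximeter trace usually means a cold paw or a clip that needs moving, while a noisy ECG usually means poor electrode contact or cautery interference. With the readings you have, carry on as you are.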